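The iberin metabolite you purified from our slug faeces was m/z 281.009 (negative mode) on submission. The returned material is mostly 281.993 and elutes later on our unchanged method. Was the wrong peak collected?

Most likely the right peak was collected and the compound changed during purification or storage. The gain of 0.984 Da matches replacement of NH2 by OH, and losing an amino group would also explain later elution on reversed phase. A carbon isotope peak would be 1.003 higher and would coelute.

There are three possibilities, likeliest first:

1. A labile cyclic amine hydrolysed. Your 281.009 fits the cyclic 4-amino derivative of the iberin cysteine conjugate, while 281.993 fits the 4-hydroxy form, the cyclic mercaptopyruvate conjugate. This kind of conversion can happen spontaneously during SPE and preparative HPLC, though it's unclear whether acid drives it.
2. A primary amide hydrolysed to its acid. The mass shift is identical, but this usually needs harsher conditions. In MS/MS of the original, loss of HNCO would favour an amide.
3. A neighbouring peak was collected. This is possible if 281.993 was already abundant in the extract, in which case your compound may survive in an earlier fraction.

The quickest test is to extract fresh faeces cold, inject immediately and follow both masses. Reinject after a day at room temperature, with and without 0.1% formic acid. If 281.009 falls while 281.993 grows and coelutes with the returned material, that establishes conversion. Repeating this on a small collected cut of 281.009 makes it conclusive. If it proves stable, including through SPE and drying, we should recheck the collection window and any retained fractions.

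For another attempt, freeze the faeces promptly and send them on dry ice. We should first compare stability at about pH 3, 5 and 7. Then we'd freeze-dry the faeces, extract with pure water, wash with dichloromethane if the nitrile coelutes, and skip SPE. We'd run preparative HPLC the same day in the best volatile buffer, freezing fractions immediately and checking the mass before and after freeze-drying. Expect some conversion even so.

Please keep the returned material. If the original won't survive isolation, NMR of this product together with the conversion time course and MS/MS would support its assignment, though the product should be reported as a possible isolation artefact. On its own, it doesn't show that your slugs transaminate the cysteine conjugate.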